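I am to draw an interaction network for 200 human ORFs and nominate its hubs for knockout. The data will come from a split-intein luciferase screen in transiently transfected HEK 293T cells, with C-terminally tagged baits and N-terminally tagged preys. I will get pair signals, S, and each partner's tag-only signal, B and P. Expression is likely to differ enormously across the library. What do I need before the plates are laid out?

A hub is just a count of edges, so any bias that follows a protein through all its pairs will distort my nominations. Raw light favours proteins with high tag-only signals. Dividing by B × P tips things against them, since ten times the product yields only around five times the background.

What I need most is a set of unlikely pairings, made from these ORFs and spread from low to high B × P. I'll request about 80, in triplicate, in the main run with known positives.

From those negatives alone I'll estimate log S = α + β·log(B × P). Each possible edge then gets its observed log S minus the line's prediction. Negatives I reserve from fitting should sit flat around zero, and I'll mark any edge outside their range.

Their 95th percentile is one possible threshold, but passing 5% of non-interactors could swamp a network this large. Excluding every negative will lose about half the real edges. I'll accept that loss, use the stricter threshold on the fitted scores, and only then count hubs.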